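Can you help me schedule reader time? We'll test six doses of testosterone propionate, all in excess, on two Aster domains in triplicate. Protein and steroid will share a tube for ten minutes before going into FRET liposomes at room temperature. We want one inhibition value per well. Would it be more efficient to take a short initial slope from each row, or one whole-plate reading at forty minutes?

Both shortcuts assume that inhibition stays constant. That is doubtful when a lipophilic compound first meets membranes at time zero, because it can migrate away from its target during the measurement.

Aster domains premixed with steroid idle for a dose-dependent period and then transfer quickly, probably owing to that migration. Expect this only for Aster-B, since testosterone propionate has little or no hold on Aster-A or Aster-C. Where it binds, your short slopes would overstate sustained inhibition, while the late reading could miss the delay entirely. Triplicates would reproduce either error.

Build the schedule around a different order: two minutes of steroid with liposomes, then protein to about 125 nM. This leaves little or no lag, with inhibition still only partial. Run only as many wells together as you can read every ten seconds, including vehicle and protein-free controls. Allow at least twelve minutes per batch for incubation and reading, plus spare time for traces still flat or accelerating. Take background-corrected initial slopes only after confirming a prompt start.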